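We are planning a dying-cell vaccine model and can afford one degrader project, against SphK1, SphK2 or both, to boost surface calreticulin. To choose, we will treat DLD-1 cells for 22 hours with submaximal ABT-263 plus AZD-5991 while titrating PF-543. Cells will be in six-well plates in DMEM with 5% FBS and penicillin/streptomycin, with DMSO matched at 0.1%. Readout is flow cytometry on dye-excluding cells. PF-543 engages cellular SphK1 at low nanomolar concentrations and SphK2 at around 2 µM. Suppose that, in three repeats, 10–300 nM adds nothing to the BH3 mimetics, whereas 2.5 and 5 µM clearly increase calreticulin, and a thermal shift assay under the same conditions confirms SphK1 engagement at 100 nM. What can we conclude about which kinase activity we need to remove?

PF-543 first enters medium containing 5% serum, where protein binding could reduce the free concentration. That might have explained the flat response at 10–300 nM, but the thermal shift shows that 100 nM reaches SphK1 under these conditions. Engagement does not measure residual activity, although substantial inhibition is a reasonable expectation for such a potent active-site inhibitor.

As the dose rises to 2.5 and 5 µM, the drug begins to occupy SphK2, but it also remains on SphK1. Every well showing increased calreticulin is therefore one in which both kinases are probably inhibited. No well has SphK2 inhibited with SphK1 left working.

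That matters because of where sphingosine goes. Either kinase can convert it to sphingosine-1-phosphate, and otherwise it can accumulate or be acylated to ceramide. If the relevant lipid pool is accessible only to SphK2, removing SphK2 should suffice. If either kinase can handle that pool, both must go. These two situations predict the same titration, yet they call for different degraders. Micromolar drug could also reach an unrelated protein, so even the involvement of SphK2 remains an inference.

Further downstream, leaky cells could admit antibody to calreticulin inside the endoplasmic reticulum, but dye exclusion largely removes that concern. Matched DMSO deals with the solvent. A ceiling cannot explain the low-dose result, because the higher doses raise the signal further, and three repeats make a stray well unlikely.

Before narrowing the choice to those two, I need to ask whether the lipid pool is filled only from inside the cell. It need not be. Blood cells release sphingosine-1-phosphate, so FBS brings in a ready-made supply that can reach surface receptors and be taken up. PF-543 stops synthesis but does nothing to lipid that is already in the medium.

A third situation could therefore give this titration. Loss of SphK1 activity might be enough to raise calreticulin, with serum making up the shortfall until a much higher dose disturbs something further. Confirmed engagement does not exclude this, and deleting a kinase in the same medium would not either. Whether such masking actually occurs is something only a change of medium can reveal.

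My conclusion is that SphK1, SphK2 and both all remain possible. Before committing the money, I would rinse the cells and repeat the titration in 5% delipidated FBS, with ordinary FBS in parallel, first checking that the BH3 mimetics remain submaximal. An increase at 100 nM would point to SphK1 as sufficient when outside lipid is scarce. A response still confined to micromolar doses would strengthen the case for involving SphK2. I am confident that choosing now would be premature.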